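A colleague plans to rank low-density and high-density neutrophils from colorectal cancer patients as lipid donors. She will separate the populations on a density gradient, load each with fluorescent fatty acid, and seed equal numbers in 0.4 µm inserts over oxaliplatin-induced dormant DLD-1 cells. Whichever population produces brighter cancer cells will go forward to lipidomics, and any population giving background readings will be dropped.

The rule for dropping a population is the weak point. Lipid-laden neutrophils can give no detectable transfer through a 0.4 µm insert even though their medium makes dormant colorectal cancer cells fluorescent. She could discard a capable donor population, so she should test unfiltered conditioned medium from each before ranking them.

I recommend the following for every patient sample.

1. Retain the last wash after labeling each population.
2. Condition medium with equal cell numbers for the same period, spin out the cells gently, and measure viability. A more fragile population could look like the better donor just by disintegrating.
3. Apply one half of each batch directly and the other after 0.4 µm filtration through the membrane material used in her inserts. Hold volume and exposure time constant.
4. Give separate recipients the last wash, probe-only medium and filtered probe-only medium.
5. Keep the planned inserts and add larger-pore ones, checking for donor cells below the membrane.
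6. Confirm transfer using isotope-labeled fatty acid, regardless of the fluorescence results.

Any labeling by the wash calls for fixing carryover before going further, and its absence does not exclude subsequent dye leakage. A filtration loss in probe-only medium points toward aggregates or adsorption. No loss at all directs attention to dose and timing. A loss limited to donor medium places the label on retained material, without distinguishing large vesicles or droplets from debris or adsorbed lipid.

Will these additions guarantee a true ranking? They will not. The disagreement between formats has only qualitative support from one donor and recipient pairing, and it may not hold for both density fractions. Its cause is unsettled, and conditioned medium could itself mislead through dye or debris.

She should proceed with the added arms and choose a population for lipidomics only when viability is comparable and the isotope supports the ranking.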